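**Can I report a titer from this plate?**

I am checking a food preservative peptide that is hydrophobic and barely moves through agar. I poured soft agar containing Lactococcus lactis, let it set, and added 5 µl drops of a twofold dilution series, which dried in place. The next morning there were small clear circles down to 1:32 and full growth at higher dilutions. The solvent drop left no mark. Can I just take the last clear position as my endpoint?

**Best answer:** Yes, your endpoint is 1:32.

The position of clearing becomes questionable when a poorly diffusing peptide is already lying on the plate as molten agar is poured over it. The flow can apparently carry it elsewhere, leaving streaks or patches that get credited to the wrong sample. Your soft agar had set before the peptide arrived, and the drops dried where you put them. There was no pour to move the material, so each circle belongs to the drop placed there.

Calculate the titer in the ordinary way. Arbitrary units per ml equal the reciprocal of the last clearing dilution multiplied by 1,000 and divided by the drop volume in µl. For your plate, that is 32 × 1,000 / 5, or 6,400 AU/ml.

The blank solvent position shows that the solvent alone does not explain the inhibition. Repeat with independent dilutions, expect uncertainty of about one twofold step, and report the indicator, medium, and endpoint definition with the number.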